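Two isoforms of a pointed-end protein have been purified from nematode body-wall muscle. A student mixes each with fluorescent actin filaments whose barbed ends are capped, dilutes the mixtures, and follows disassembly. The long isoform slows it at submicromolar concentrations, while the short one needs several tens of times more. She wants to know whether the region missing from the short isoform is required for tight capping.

**Do her data show that the region is required?**

They show only that it helps prevent subunit loss. Blocking addition is a separate activity, which can occur at concentrations a hundredfold or so lower. The short isoform could equal or beat the long one on growing ends.

**What experiment would decide the matter?**

She should titrate both isoforms and a tropomodulin reference in elongation, from low nanomolar upward until each midpoint is bracketed. Each is incubated with 0.8 µM F-actin plus 8 nM capping protein before she adds 2 µM monomers (8% pyrene-labeled) in polymerization buffer. Initial slopes, as fractions of the untreated rate, are fitted against concentration c using r = 1 − A·c/(K + c). This yields the maximal inhibition A and the apparent dissociation constant K.

**How should she interpret the outcome?**

If both isoforms inhibit strongly with similarly low K, the region is dispensable for blocking growth. If the short one remains weak, the region contributes to both activities. Either is possible, because large gaps between the assays are documented for only one family in vitro. Claims about true affinity need a direct binding assay.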